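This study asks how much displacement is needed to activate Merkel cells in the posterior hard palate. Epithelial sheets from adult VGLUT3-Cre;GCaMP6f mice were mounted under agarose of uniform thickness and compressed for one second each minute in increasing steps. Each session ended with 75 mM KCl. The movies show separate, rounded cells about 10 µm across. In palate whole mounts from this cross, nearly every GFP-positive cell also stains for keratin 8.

Responses will be attributed to Merkel cells on the basis of the reporter. That attribution fails when a driver also labels many other epithelial cells, as Atoh1-CreERT2 can in the adult mouth, because those cells have compression responses of their own. Here the label coincides with keratin 8 in the same cross and region, so the standard analysis applies without further identification.

Movies will be registered, and out-of-focus frames will be removed. Each cell body will receive its own region of interest. After background subtraction, its signal will be expressed as (F − F0)/F0, where F0 is fluorescence before the press. Cells that fail to return to baseline or do not respond to KCl will be excluded.

A cell's threshold will be the smallest displacement that produces a transient clearly above baseline noise. Thresholds will be summarized by mouse and reported with the agarose thickness. Viable cells that never respond to compression may well be the majority, and they will be counted separately without being assigned a threshold.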